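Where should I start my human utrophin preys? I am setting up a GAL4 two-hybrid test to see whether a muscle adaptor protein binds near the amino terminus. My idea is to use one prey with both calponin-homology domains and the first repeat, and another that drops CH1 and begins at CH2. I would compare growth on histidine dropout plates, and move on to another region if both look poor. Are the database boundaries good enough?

Add a third prey that starts just after the first helix of CH2 and ends where your CH2 prey ends. Find the helix in a structure or prediction.

Poor growth from your two preys would be too little reason to move on, because a tidy domain cut can keep something that holds the signal down. This happens with mouse βII-spectrin and a LexA paralemmin-1 bait: the prey lacking CH1 is weak, and deleting that one helix as well makes it strong. The same gain isn't established for utrophin or GAL4 baits, but finding out costs you one clone.

Pair each prey with your adaptor and with empty bait vector. Use a range of 3-aminotriazole concentrations, since plain dropout plates can make weak and strong look equal, and run a blot for the preys.

If the trimmed prey grows with empty vector, throw it out. If the whole-CH2 prey is barely expressed, fix that before blaming the helix. If they perform alike, stay with whole CH2. If only the trimmed one is strong at similar levels, map with it and try to confirm with intact utrophin.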